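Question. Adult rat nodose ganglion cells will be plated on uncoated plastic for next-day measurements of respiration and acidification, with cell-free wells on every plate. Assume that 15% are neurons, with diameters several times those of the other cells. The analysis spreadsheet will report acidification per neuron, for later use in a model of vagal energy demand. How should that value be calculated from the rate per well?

Model answer. Instrument drift is an obvious concern, but the cell-free wells allow it to be subtracted.

The difficulty lies in dividing a collective output among members of unequal size. Sharing it out evenly understates what the large members do and overstates the rest. Allotting neurons 15% of the acidification could therefore give the model a value several times too low. In overnight adult rat dorsal root ganglion cultures, an even smaller neuronal minority appears to produce most of both signals, probably because of its bulk. Nodose cultures may behave likewise, but that needs testing.

The spreadsheet should use a measured share, which may make purification unnecessary. Pilot repeated washes shortly after plating to clear neurons from sister wells while retaining the firmly attached cells. Assay these with the mixed wells, then count both cell classes using NeuN and DAPI. Scale the washed wells' background-corrected rate to the number of non-neuronal cells in mixed wells, remembering that leftover neurons inflate it. Subtract this from the mixed rate and divide by the neuron count. If the correction proves negligible, keep using mixed cultures and divide the whole rate by the number of neurons.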